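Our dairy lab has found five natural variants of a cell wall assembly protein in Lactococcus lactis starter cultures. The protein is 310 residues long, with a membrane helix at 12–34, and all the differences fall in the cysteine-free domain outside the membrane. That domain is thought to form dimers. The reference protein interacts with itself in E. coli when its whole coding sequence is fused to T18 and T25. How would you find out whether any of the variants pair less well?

I would compare the external domains on their own, inside the E. coli cytoplasm. With the membrane helix attached, weak and strong variants may look equally blue, possibly because anchoring packs them closely enough to saturate the readout.

1. Amplify approximately residues 33–310 from every allele, retaining any helices next to the membrane. Put each tag at the N-terminus and leave out any secretion signal.
2. Check that the reference domain is strongly positive beside empty vectors. If it is negative, move to crosslinking the whole protein.
3. Pair each variant with itself and spot it beside the reference. Start with 100 µM IPTG and 40 µg/mL X-gal, overnight at 30°C.
4. Blot pale variants to rule out breakdown. A stable, pale domain suggests weaker pairing even when its anchored version looks normal.

This design will not suit a protein that pairs mainly through its membrane helix or needs an external cofactor to fold. Its use for Lactococcus is an extrapolation from slender evidence, so check a pale and a blue variant by crosslinking the full-length proteins in cells.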